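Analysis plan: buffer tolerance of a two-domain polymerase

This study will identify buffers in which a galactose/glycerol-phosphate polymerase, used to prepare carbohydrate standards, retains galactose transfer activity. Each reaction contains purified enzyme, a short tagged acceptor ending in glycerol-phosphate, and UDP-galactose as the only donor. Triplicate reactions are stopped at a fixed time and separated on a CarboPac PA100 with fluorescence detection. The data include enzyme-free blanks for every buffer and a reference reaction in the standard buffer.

A quick search for later peaks would misclassify working reactions, because adding neutral galactose makes this acceptor elute earlier. The product window will therefore be set from the earlier peak in the reference reaction.

Anion exchange is an adequate readout for this design. It becomes unreliable when both donors are present, since the opposing shifts from galactose and glycerol-phosphate can leave short products under the acceptor peak. Such products require a gel. Here no CDP-glycerol is supplied, so the reaction stops after one transfer and nothing reverses the shift.

We will check retention against the blanks, then integrate the product and acceptor peaks. Conversion will be calculated as product area divided by their combined area, after subtracting any signal in the product window of the matching blank. Each buffer will be reported with its mean conversion and standard deviation. Reactions near completion will be repeated with a shorter incubation before ranking.

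Conclusions will be confined to galactose transfer, since a single addition does not demonstrate polymerization.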